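Cells in a pared-down medium can seem unable to do something when they are merely short of supplies. I met this twice in today's reading.

Cultured retinal pigment cells raise their nitric oxide signal under red light if their clear buffer contains pyruvate. With no fuel, the light appears to do nothing. The explanation is unproven, but may involve what feeds respiration.

Stretched mouse muscle switches on growth signalling in a simple buffer, yet makes detectably more protein only in complete medium. Nobody knows which ingredient matters. In both cases, the bath apparently limits what can be seen.

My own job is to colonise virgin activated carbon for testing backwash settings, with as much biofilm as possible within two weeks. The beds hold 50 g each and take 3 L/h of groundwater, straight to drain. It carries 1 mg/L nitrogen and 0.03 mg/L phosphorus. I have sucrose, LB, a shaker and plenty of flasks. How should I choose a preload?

A flask screen would be easiest, but a flask of this water would be my bare buffer. Sugar-fed bacteria would probably exhaust its minerals, LB would win, and I would write sucrose off. The analogy is imperfect, though. The retinal cells lack fuel, which I would be providing, and the muscle needs a richer recipe, whereas I may just need more of the same water.

So I should add up deliveries over the run. Eight days bring 11.5 L per gram, containing about 11.5 mg nitrogen and 0.35 mg phosphorus. That covers the estimated 1.2 and 0.26 mg needed for my sugar dose. On flowing carbon beds, sucrose is known to stay adsorbed and can outgrow LB severalfold. I'll shake each gram for 24 hours in 50 mL of sterile 0.48 g/L sucrose, rinse, pack, and book the backwashing for the short-lived maximum around day eight.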